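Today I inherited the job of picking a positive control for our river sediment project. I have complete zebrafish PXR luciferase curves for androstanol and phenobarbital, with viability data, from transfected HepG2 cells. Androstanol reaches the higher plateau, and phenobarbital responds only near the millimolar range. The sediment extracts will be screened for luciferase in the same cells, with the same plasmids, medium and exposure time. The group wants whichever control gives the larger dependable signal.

Most people would take the compound with the higher reporter plateau, which is androstanol. Is there any reason for me to hesitate?

There would be if I were predicting enzyme activity in primary zebrafish hepatocytes. Reporter curves give roughly the right concentrations for those cells but can put the maxima in the wrong order, with millimolar phenobarbital overtaking androstanol on testosterone 6β-hydroxylation. Faster steroid clearance by hepatocytes is one untested explanation. Our screen, however, uses the very cells, exposure and readout that produced my curves. Any loss of androstanol is already reflected in its plateau, so the ranking applies directly.

First, I will normalize the existing luciferase readings to the transfection control and express them relative to vehicle. I will exclude concentrations that reduced viability, since dying cells can distort that ratio.

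Second, I will fit signal = baseline + (maximum − baseline) × C^n/(EC50^n + C^n), where C is concentration, EC50 is the half-maximal concentration and n is the Hill slope. I want to see that androstanol's advantage is larger than the scatter between replicates.

Third, I will choose the lowest androstanol concentration that sits comfortably on the plateau while staying soluble and harmless to the cells. Small pipetting errors will then have little effect on the signal.

Fourth, I will put replicate control and vehicle wells on every plate, with the solvent matched to the extracts. I will confirm that they separate cleanly on the first plate and track that separation across runs.

Finally, I will report each extract as a percentage of the androstanol response after subtracting vehicle from both, and describe the result as PXR reporter activation. Androstanol is the control, and I can order it without any hepatocyte work.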